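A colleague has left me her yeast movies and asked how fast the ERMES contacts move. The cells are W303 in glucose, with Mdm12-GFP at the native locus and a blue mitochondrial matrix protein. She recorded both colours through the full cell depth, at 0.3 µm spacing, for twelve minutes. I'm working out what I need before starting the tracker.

Can I trust the spots? I would hesitate with C-terminally tagged Mmm1, which clusters away from mitochondria and the rest of ERMES in about a fourth of cells. Her tag is on Mdm12, though, and the matrix channel is already there, so these movies suit the job. I'll track as usual, following each focus along its mitochondrion and dividing path length by elapsed time. I expect something near 0.4 µm per minute. There is no reason to build another strain or repeat the imaging.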